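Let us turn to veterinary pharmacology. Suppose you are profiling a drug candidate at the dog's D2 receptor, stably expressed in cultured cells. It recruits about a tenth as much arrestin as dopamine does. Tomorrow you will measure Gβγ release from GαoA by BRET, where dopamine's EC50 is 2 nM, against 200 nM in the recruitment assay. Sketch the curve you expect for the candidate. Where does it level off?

Your sketch should reach essentially dopamine's maximum. That hundredfold potency shift tells you there are receptors to spare, so even feeble activation can fill the sensor's range. A halfway plateau underestimates this amplification.

To judge efficacy, use a less amplified readout, such as arrestin. To judge bias, fit the operational model and compare transduction coefficients, log(τ/KA), between pathways after subtracting dopamine's value in each.

Not every laboratory sees this saturation, so test it with the canine receptor. Run aripiprazole, a weak partial agonist, and see whether it also reaches the top.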